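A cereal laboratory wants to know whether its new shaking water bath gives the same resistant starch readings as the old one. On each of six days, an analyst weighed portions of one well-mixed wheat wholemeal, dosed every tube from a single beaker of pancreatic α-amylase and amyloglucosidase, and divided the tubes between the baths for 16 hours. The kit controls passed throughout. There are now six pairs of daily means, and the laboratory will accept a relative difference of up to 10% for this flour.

Each reading arises from starch that survives digestion. That residue is recovered, dissolved and converted to glucose, so resistant starch as a percentage of dry weight is 100 × 0.9 × glucose mass / dry sample mass. The factor 0.9 converts free glucose to its mass within starch. Anything that slows digestion therefore raises the result.

Treating these influences as multipliers gives:

reading = F × L × D × B × error.

Here F is the flour's baseline, L is the effect of the α-amylase lot on that particular flour, D is the day's effect and B is the bath's effect.

L matters when lots or flours differ. Changing lots can double a wheat wholemeal reading while leaving kit controls and purified starch nearly unchanged. Since L depends on the flour too, it need not cancel between two flours digested together, and such a ratio needs checking with a second lot.

Here, however, both members of every pair contain the same flour and enzyme from the same beaker. F, L and D are identical and cancel, leaving the bath ratio and random error. An enzyme lot difference cannot explain a gap between the baths, so the ordinary paired analysis is right.

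1. For each day, calculate d = ln(new-bath mean / old-bath mean). The logarithm turns the multipliers into additive terms.
2. Calculate the mean m and standard deviation s of the six values. Days are the independent units, because tubes within a bath share an incubation.
3. Estimate the bath ratio as exp(m).
4. Calculate its 90% confidence limits as exp(m ± 2.015 × s/√6), using Student's t with five degrees of freedom. This interval corresponds to the usual equivalence test at the 5% level.
5. Accept the new bath for this flour if the whole interval lies between 0.90 and 1.10. If it straddles a boundary, agreement is unresolved. If it lies wholly outside, check the temperature and shaking speed.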